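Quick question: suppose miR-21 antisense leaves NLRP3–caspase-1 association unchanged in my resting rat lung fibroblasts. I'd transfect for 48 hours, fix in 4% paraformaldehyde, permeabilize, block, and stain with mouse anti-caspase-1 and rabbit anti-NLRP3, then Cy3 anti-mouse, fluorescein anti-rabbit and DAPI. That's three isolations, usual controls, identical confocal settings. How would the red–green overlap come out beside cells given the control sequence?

My first thought is that the two groups should look much the same. Caspase-1 will be red and NLRP3 green, and if their association hasn't changed, there is no obvious reason for the yellow in the merge to change either. In resting fibroblasts I'd expect fairly faint, mostly diffuse cytoplasmic staining, with some partial overlap and few, if any, bright shared specks.

What could undo that is the gap between overlap and binding. A confocal resolves roughly 200 to 250 nanometres sideways, far more than the size of either protein, so two unbound proteins sharing the cytoplasm will still overlap. If the antisense changed how much of either was present, the merge could look more or less yellow with no change in association. Since miR-21 influences inflammatory signalling, that is conceivable.

But how large would the effect need to be? It would take a substantial shift in abundance or location, and these cells have had no priming or activating stimulus, so there is little reason to expect one. A modest change in brightness would also have little effect on Pearson's coefficient, provided the signal stays above background and below saturation. Any stress from transfection should be shared by the cells given the control sequence, as should the incidental overlap from occupying the same cytoplasm. Your primaries come from different species, and the usual single-stain controls cover fluorescein bleeding into the Cy3 channel. I'd measure overlap cell by cell and compare the means from the three isolations, which are your real replicates.

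So the obvious reading holds. Expect similar low to moderate red–green overlap in antisense and control cells, with ordinary scatter between isolations and no consistent shift in either direction.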